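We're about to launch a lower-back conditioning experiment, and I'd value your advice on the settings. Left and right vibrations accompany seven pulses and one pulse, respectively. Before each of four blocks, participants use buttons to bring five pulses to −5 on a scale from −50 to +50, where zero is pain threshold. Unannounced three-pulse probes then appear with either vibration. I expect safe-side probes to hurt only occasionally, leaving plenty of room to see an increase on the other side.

Plan for most probes to hurt, even on the safe side. Losing control of a self-set stimulus probably adds more pain than your −5 target and two dropped pulses take away. Four calibrations simply repeat that bias, and climbing currents don't guarantee falling pain.

Rehearse complete, computer-run blocks and count probes rated above zero, seeking about 50% averaged over both sides. If you overshoot, try −10 or two pulses. These adjustments are unvalidated, so rehearse again and verify that seven pulses still hurt. Watch for current and ratings rising together across blocks.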